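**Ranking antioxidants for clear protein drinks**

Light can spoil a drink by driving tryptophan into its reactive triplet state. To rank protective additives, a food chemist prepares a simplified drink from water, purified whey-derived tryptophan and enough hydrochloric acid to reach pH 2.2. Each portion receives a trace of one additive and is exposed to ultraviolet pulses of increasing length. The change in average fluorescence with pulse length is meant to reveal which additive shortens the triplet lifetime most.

Include 40 mM HEPES in every portion, controls too, and titrate back to pH 2.2 before measuring. In plain acid, tryptophan brightens over roughly 0.5–10 µs, apparently because light slowly shifts it into a more fluorescent protonation form. This offsets the dimming caused by the triplet, so an ineffective additive could look protective. HEPES helps even this far below its buffering range, evidently by accelerating proton exchange. Before ranking additives, step the control from 0 to 40 mM HEPES at full irradiance and confirm that its curve settles to a constant shape.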